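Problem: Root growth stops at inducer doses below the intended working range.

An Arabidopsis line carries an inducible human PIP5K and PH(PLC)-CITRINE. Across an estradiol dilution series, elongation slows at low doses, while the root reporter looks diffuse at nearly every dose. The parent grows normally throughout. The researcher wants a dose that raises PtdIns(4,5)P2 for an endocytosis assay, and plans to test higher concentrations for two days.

**Likely cause:** The low doses may already work. Root PH(PLC) can remain in the cytosol through a massive PtdIns(4,5)P2 increase, so escalating until it moves risks measuring endocytosis in damaged tissue.

**Fix:** Set the dose from extracted lipids.

1. Test several doses and short induction times, including mock and parent. Use at least three replicates of three roughly six-day-old seedlings.
2. Label for about 20 hours with 10 µCi of ³²P-orthophosphate per sample, adding inducer so that all treatments end together.
3. Extract, separate by thin-layer chromatography, and phosphorimage. Normalize PtdInsP2 and PtdInsP to total labeled phospholipid.
4. Select the briefest treatment that reproducibly increases PtdInsP2 and PtdInsP2/PtdInsP over mock, beyond any parental response. Defects can develop within 12 hours.

Apply the same assay to any sibling lines rejected for diffuse fluorescence.

**Supporting check:** The PtdIns4P sensor PH(FAPP1), in a separate color, should lose plasma membrane signal as substrate is consumed.

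**Caution:** Whole-seedling extracts can understate root changes, and altered endocytosis could reflect PtdIns4P loss as well as PtdIns(4,5)P2 gain.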